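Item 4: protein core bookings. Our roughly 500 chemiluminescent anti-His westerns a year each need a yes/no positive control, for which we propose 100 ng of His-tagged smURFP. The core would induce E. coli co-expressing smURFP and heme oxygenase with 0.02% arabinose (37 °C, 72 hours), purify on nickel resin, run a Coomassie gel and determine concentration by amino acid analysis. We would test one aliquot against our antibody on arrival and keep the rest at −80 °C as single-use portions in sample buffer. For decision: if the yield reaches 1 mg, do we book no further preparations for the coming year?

Five hundred blots at 100 ng each consume 50 µg a year. A milligram supplies 10,000 lanes, twenty times the demand, so repeats and pipetting losses will hardly dent it. What could happen to the protein on its way to the membrane that would erase that margin?

It first spends up to three days in a warm culture, much of that in stationary phase. Some molecules will acquire biliverdin and others may not, depending on how well heme oxygenase keeps up. That would matter for a fluorescence standard, but the antibody recognizes the His tag, and amino acid analysis measures protein regardless of chromophore loading.

Could proteases remove the tag during that long induction? Possibly, but the nickel resin then selects for tagged material. A clipped subunit might travel through with an intact dimer partner, and some host proteins will also bind and count toward the measured mass. The Coomassie gel would expose gross contamination, however, and the arrival test shows directly whether this antibody detects this batch. Even if a nominal 100 ng contained only half that much tagged protein, a visible band would still answer a yes/no question.

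Next comes the longest wait, up to a year in a tube. In sample buffer at −80 °C, the protein has no activity to preserve, proteolysis is effectively halted, and SDS limits losses to the plastic during dispensing. Each portion thaws once, so the last one used has had essentially the same handling as the one tested on arrival. A freezer failure remains possible, but a second batch would probably share that freezer, and a replacement could be made if the need arose.

Finally, the molecule is heated, run and transferred. It is fairly small, so some may pass through the membrane during a long transfer, but 100 ng is ordinarily ample for chemiluminescence, and a fresher preparation would behave no differently.

If the yield reaches 1 mg, proceed as proposed and book no further preparations for the coming year.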